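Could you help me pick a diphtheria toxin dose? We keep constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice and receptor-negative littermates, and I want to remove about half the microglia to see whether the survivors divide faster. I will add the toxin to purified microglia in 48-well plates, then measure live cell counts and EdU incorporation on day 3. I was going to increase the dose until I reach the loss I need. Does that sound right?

Yes, titrate against microglial loss. That approach causes trouble when this cross is injected systemically, because lung interstitial macrophages die at a dose that spares microglia. Your toxin goes onto purified cells in wells, so no other population is exposed.

1. Plate receptor-bearing and receptor-negative microglia at equal density and let them settle.
2. Treat both with vehicle and a broad serial dilution of toxin, using replicate wells.
3. On day 3, divide each live count by the mean vehicle count for that genotype.
4. Repeat with closer dilutions around the concentration that leaves half the receptor-bearing cells. Check that receptor-negative cells stay healthy there.
5. Give every well the same EdU pulse and score the labeled fraction of live cells.

Add an earlier count if you can, as division among survivors could mask some of the killing. Repeat with independent cell preparations and treat those as your biological replicates. Then use the concentration that reproducibly halves the receptor-bearing cultures while leaving the controls unaffected.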